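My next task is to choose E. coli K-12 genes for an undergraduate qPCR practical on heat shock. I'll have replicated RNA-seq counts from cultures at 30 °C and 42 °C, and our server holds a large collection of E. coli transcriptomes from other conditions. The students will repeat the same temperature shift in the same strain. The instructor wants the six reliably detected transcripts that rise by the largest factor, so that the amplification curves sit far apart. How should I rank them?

Sorting significant genes by fold change is the usual approach, and its weakness is that E. coli genes that vary widely across conditions tend to show larger changes. The top of such a list partly reflects general variability.

That would matter if I were using enrichment to ask which pathways respond to heat. In M. tuberculosis, such rankings lean toward habitually variable pathways. For a pathway question here, I would estimate variability from our collection, check its correlation with absolute log fold change, and, if that was positive, report enrichment with and without regressing it out.

But the instructor wants the size of the change itself. The gap between amplification curves depends on how many times more transcript there is, whatever the reason. A gene that also responds to many other stresses will serve the class perfectly well. An adjusted score could promote a normally steady gene with a modest rise, which would give the students a smaller gap to see.

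So the ordinary steps apply.

1. I'll check library quality and agreement between replicates, so that one odd culture doesn't determine the choice.
2. I'll normalize the counts and test 42 °C against 30 °C with our standard differential expression pipeline.
3. I'll keep upregulated genes with adjusted P < 0.05.
4. I'll inspect their counts at both temperatures, because a ratio built on almost no baseline reads is unreliable, and the class needs to detect both samples.
5. I'll sort the remaining genes by log2 fold change, largest first.
6. I'll list each candidate's estimate and uncertainty. With efficient amplification and equal input, each log2 unit corresponds to about one cycle of separation.

The collection on the server isn't needed for this job. I'll send the instructor the top six genes by unadjusted fold change.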